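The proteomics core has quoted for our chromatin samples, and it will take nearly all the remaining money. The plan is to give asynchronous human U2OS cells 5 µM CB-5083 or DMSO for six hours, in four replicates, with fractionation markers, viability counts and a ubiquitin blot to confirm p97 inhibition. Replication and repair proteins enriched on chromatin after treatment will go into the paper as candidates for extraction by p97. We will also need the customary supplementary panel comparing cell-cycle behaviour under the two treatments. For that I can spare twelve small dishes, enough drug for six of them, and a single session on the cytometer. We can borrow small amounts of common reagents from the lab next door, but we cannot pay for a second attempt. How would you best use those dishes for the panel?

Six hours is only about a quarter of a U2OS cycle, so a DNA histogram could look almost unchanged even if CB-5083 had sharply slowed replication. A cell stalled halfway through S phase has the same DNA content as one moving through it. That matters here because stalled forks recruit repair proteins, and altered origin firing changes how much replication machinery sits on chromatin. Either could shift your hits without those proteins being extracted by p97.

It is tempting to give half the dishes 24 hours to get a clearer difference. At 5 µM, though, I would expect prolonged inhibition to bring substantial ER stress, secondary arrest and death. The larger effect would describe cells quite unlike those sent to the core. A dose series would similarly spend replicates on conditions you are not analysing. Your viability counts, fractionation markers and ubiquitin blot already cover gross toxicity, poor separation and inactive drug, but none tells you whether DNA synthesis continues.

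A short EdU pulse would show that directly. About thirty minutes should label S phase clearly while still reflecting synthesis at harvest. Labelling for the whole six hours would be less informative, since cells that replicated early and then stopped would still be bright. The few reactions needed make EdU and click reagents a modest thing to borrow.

Would a pulse at harvest tell you how far the cells had travelled, though? A dim signal could come from cells that stopped in the first hour or from cells that advanced normally until the fifth. If the drug slows several phases together, the phase fractions might not separate those cases either. Marking cells before treatment would, because their DNA content six hours later records their progress.

I would run three independent sets of four dishes, each with two DMSO and drug pairs. Give one pair 10 µM EdU for thirty minutes, wash it out, then treat for six hours. Give the other the same pulse at the end of treatment. Its DMSO dish also shows where freshly labelled cells start. Fix everything and stain for EdU and DNA, checking the click reaction on a little control sample before your single session.

Report how much of the prelabelled population has reached 4N or returned to G1. If treated cells lag behind controls, your candidates may include proteins held at stalled forks, however normal the histogram looks.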